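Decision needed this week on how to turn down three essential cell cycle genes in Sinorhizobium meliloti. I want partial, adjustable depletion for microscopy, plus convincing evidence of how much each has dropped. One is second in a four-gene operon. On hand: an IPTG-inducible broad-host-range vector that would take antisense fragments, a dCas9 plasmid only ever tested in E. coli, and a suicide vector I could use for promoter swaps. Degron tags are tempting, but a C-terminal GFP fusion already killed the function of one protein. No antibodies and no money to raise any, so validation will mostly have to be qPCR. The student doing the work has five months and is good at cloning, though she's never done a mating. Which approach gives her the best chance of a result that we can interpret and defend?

I'd use promoter swaps, putting each gene's only intact copy under IPTG control. That gives adjustable depletion of untagged proteins, with a transcript drop that qPCR can measure. Antisense is unpredictable and can block translation without lowering RNA, while degrons would be invisible to qPCR.

1. In month one, have her practise mating with the empty broad-host-range vector while cloning. Use S17-1 or a helper strain, and counterselect with streptomycin if yours is Rm1021.
2. Clone roughly 500 bp from each gene's start behind the IPTG promoter and a ribosome binding site, with lacIq and an upstream terminator. A single crossover leaves the native promoter driving a truncated copy. Check promoter tightness with a reporter and build a weaker ribosome binding site version in parallel, since leakiness is the main risk.
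3. For the operon gene, a swap will also control genes three and four, so supply those constitutively from a plasmid. Alternatively, delete gene two in frame while expressing an inducible copy elsewhere, which is cleaner but slower.
4. In months two and three, select integrants with 0.5 to 1 mM IPTG present throughout, verify both junctions and freeze stocks immediately, because suppressors arise readily. Maintain antibiotic selection.
5. Wash cells into a range from zero to 1 mM IPTG and follow growth and morphology for about 24 hours, diluting to keep them exponential. Existing protein may take several generations to dilute out.
6. Use the remaining time for three biological replicates, with microscopy and qPCR from the same cultures. Include wild type, two validated references and the downstream operon genes. Place target primers beyond the duplicated fragment, or the truncated transcript will mask depletion.

Report the results as transcript depletion, supported by dose response and rescue with the gene alone. If a swap is still too leaky by month three, try CRISPRi for the standalone genes, allowing time to validate it. It would also be polar in the operon.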